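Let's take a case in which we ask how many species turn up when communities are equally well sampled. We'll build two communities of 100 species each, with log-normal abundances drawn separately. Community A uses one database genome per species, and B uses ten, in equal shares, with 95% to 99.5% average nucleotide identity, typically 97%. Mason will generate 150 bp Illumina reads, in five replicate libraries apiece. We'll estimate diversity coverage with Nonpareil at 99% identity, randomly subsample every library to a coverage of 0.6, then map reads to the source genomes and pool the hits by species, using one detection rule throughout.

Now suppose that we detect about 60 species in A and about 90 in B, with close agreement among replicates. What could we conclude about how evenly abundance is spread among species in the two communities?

Nonpareil estimates coverage from how often reads match one another. At 99% identity, a 150 bp overlap tolerates about one mismatch, whereas strains at 97% differ at four or five positions. Most reads from sister strains therefore count as different sequences, and B needs several times more reads, up to roughly tenfold, to reach 0.6. When we pool hits by species, those extra reads lift more rare species above our detection threshold.

We could thus see 60 versus 90 with identical evenness, so we cannot conclude that B is more even. Replicates agree because they share the bias. To compare evenness, we should examine species-level relative abundances at equal, ample read depth.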